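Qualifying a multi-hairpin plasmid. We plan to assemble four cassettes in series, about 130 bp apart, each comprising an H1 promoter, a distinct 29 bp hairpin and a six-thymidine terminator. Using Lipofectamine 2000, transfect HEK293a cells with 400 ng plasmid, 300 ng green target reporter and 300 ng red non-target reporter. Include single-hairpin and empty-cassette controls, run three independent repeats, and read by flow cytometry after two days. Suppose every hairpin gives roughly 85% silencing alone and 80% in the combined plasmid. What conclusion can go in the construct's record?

Silencing is read as the fall in green target signal relative to the empty-cassette control, with red correcting for transfection efficiency and general effects on expression. Each hairpin leaves about 15% of its reporter signal when used alone and about 20% in the combined plasmid. That is roughly a third more residual expression, but only five percentage points of silencing, a gap that three repeats may not distinguish from ordinary transfection variation.

With cassettes only about 130 bp apart, one promoter could conceivably interfere with its neighbour and make activity depend on position. To affect qualification, this would have to leave at least one hairpin substantially weakened, for example in the internal or downstream positions. Here all four perform alike and close to their single-hairpin controls. That fits the design, because six thymidines terminate RNA polymerase III efficiently and each compact H1 promoter carries its own control elements. The small shared decrease could reflect mild promoter interference, sharing of the silencing machinery, or slightly fewer copies of the larger plasmid in 400 ng. These data do not assign a cause, but none of those explanations would change the finding that every cassette works, so reordering or respacing them is unnecessary.

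The record can state that all four hairpins are active in the combined construct, each giving approximately 80% silencing of its target reporter, compared with approximately 85% alone, in HEK293a cells two days after transfection across three independent repeats. Combining the cassettes costs little activity at any position, and the plasmid qualifies as a functional four-hairpin construct under these conditions.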